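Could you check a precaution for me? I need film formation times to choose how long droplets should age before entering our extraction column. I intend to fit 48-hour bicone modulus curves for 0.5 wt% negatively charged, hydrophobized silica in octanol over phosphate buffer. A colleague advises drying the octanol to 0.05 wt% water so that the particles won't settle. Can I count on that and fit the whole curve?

No. Water in octanol promotes settling, so dry oil is a reasonable starting option, but even at that dryness the interface clouds in about a day and the modulus is still increasing at 48 hours. Probably the oil draws water from the buffer and the bicone feels the particles gathering above the interface. Your fitted time could therefore describe deposition.

Prepare the dispersion in dry octanol, in saturated octanol and in dry octanol over buffer. Use vessels of the cell's material at the same oil depth, since plastic tubes can miss the settling. For 48 hours, record haze, deposit and supernatant silica concentration, sampling often on the first day, when about a fifth can leave the bulk.

Run the rheometer with whichever oil holds the particles longest, and end both sweeps and fits before the first sign of loss. Separately, compare pendant drop tension with a particle-free blank, using positively charged silica at neutral pH as a control.

If adsorption shows up and the early curve defines a formation time, use that time. If either is missing, choose the aging period by aging real droplets and testing their resistance to coalescence.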